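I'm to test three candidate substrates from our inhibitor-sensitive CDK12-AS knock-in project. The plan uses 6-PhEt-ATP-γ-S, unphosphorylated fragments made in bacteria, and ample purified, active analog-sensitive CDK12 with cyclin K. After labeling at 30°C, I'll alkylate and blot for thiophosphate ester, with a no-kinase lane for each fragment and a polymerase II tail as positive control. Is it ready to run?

Antibody background is the obvious worry, but the no-kinase lanes will expose that.

What makes me pause is the move from blocking an enzyme to detecting what it makes. Success at the first doesn't promise enough product for the second, since enzyme may be scarce or its targets already filled. One of these probably explains why CDK12-AS knock-in nuclei can label too faintly for mapping, and need extra kinase, checked for cyclin K binding.

Can either operate in my tubes? The knock-in supplies nothing to this reaction. I pipette in plenty of active kinase, already paired with its cyclin, and every site on the fragments starts empty. There is no reason to build an overexpressing line, so I'll run it as written.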